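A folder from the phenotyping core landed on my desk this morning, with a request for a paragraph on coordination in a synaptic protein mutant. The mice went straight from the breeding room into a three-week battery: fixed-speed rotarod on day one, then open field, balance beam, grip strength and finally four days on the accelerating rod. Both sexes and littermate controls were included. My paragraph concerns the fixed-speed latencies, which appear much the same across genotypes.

With a battery, I want to know what came before the test I am interpreting. Time on the rod depends partly on acquired skill, and mutants that have already had a few sessions can sometimes make up for poor coordination. Had the accelerating days come first, I would have had to qualify a null and ask for untested littermates or an unfamiliar motor task.

Here the fixed-speed test was on day one, in mice fresh from the breeding room. All the other motor experience came afterwards and cannot have changed latencies already recorded. The ordinary reading holds.

I'll plot the data by trial and sex, check how often animals reached the cutoff, and fit our standard model with genotype, sex and speed, allowing for repeated measurements on each mouse. The confidence interval will show how large a difference is still compatible with the data. Provided the analysis bears out my first impression, the paragraph will say that mutants showed no detectable impairment on the fixed-speed rotarod. I have no reason to request more animals.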